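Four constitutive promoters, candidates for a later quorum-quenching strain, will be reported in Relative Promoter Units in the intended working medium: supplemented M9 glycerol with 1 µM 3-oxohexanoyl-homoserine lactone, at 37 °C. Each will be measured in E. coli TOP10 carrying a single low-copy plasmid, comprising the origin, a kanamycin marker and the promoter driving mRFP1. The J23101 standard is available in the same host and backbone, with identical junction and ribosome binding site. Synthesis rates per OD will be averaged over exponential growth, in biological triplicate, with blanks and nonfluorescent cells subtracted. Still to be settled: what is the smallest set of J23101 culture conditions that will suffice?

A Relative Promoter Unit is the ratio of a candidate's synthesis rate to that of J23101 under the same conditions. Only one medium and temperature are to be reported, so a second reference condition would be justified only if candidate and reference cultures experienced that medium differently.

The homoserine lactone is the most plausible source of such a difference. It diffuses into cells, and its ring opens gradually at 37 °C near neutral pH, so some of the initial 1 µM will become the open acid during growth. However, these plasmids encode no lactonase or acylase, since quenching belongs to the later strain. Cultures started together in the same buffered medium will therefore lose signal at essentially the same rate. A micromolar product is negligible as either acid or nutrient, and any solvent from the stock reaches every culture equally.

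Intact signal inside the cells has no LuxR to bind. E. coli does have the related receptor SdiA, which can respond to this molecule, but the host is common to all five constructs. Any general effect on expression is shared with the standard, while any effect peculiar to one candidate is part of its true activity in the working medium. A J23101 culture without lactone would address whether the signal alters the standard, but its value would enter none of the four ratios.

The reporter also passes through a dark form before maturing, so fluorescence lags synthesis. With the same protein, junction, ribosome binding site and backbone, that lag should largely cancel over exponential growth. Low copy number limits differences in burden, and growing the standard in another medium would not correct them anyway.

One J23101 condition will therefore suffice, with high confidence: supplemented M9 glycerol containing 1 µM 3-oxohexanoyl-homoserine lactone at 37 °C, run in biological triplicate alongside the candidates with the subtractions already planned.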